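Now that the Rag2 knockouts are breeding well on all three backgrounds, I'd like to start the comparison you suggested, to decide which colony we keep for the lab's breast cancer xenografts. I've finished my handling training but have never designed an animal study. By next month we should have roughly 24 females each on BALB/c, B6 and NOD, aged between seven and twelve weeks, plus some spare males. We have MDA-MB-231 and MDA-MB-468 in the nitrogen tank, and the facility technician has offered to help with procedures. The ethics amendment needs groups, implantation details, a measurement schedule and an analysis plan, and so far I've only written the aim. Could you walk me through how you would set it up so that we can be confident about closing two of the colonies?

I'd test all three backgrounds simultaneously in both flank and mammary fat pad, because MDA-MB-231 can show host differences at one site and none at the other. NOD is the likeliest winner, given its weaker NK activity and greater macrophage tolerance of human cells.

1. Start with MDA-MB-231, randomizing twelve females per background to each site, balancing ages and cages. Repeat in the next litters with MDA-MB-468, which may behave differently. Use spare males only for practice.

2. Thaw cells now, authenticate them and test for mycoplasma.

3. With the technician, inject one fourth mammary fat pad or one flank subcutaneously under isoflurane, using 2 million MDA-MB-231 or 5 million MDA-MB-468 cells in 50 µL of PBS. Use cold 50% Matrigel, at both sites, only if take requires it, since it might mask host differences. Include every group in each session.

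4. Check health daily, and weigh and caliper twice weekly, calculating volume as length times width squared, halved. Coat color prevents blinding, so use one measurer who cannot see previous readings.

5. Euthanize at 1,000 mm³, ulceration, 15% weight loss or poor condition, subject to local limits, or at twelve weeks. Check for thymic lymphoma, especially in NOD.

6. Make the primary outcome time to 150 mm³, compared by log-rank test within each line and site, censoring mice that never reach it. Test the background-by-site interaction in a mixed model of log volume over time. Also report take, growth variability and breeding performance.

7. Write the decision rule first, such as at least ten of twelve takes with both lines at both sites, then earliest usable tumors.

These numbers detect only large differences, and a tie at one site applies only there. If backgrounds perform similarly at both, keep the best breeder. Finish both lines and freeze sperm before closing the other two.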